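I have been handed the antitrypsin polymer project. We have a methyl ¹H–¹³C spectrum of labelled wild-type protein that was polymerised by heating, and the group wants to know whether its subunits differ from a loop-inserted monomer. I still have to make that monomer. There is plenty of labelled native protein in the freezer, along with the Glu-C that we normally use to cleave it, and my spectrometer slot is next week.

Methyl shifts near the base of sheet A depend on the inserted strand's length. Glu-C cuts at P5–P4, leaving it four residues short and moving peaks by up to 0.3 ppm, which I would wrongly attribute to polymerisation. I'll therefore cut at P1–P1′ with chymotrypsin, using one mole per 1.5 moles of antitrypsin overnight at 37 °C. After quenching with inhibitors, I'll isolate free cleaved protein by anion exchange and record it under the polymer's conditions. Much will be lost as covalent complex, so I should thaw extra.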